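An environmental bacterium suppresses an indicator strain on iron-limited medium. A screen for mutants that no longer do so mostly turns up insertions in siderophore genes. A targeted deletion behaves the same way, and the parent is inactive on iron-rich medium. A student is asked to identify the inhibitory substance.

Question 1. What has been established?

Answer: Inhibition depends on the pathway. Mutations and iron both silence it, and could thereby eliminate a separate antimicrobial.

Question 2. Which experiment matters most before naming the siderophore?

Answer: Assay it pure, at the parent's production level, with the original indicator and medium. It must reproduce the inhibition, and the activity must co-purify with it.

Question 3. How else should the student challenge that identification?

Answer: Measure siderophore and activity across inactive mutants and several low-iron media, comparing extracts on identical agar. Ample siderophore without activity argues that something more is required.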